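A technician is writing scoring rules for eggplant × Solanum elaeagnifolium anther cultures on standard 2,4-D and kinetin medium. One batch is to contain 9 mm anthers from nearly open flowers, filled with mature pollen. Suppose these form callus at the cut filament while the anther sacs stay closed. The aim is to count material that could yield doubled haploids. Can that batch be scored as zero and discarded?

Callus deserves a second look when it comes from correctly staged anthers. In some lines of this cross, anthers of 5.5–6 mm, rich in vacuolate microspores, give only callus on standard medium but embryos on a low-sucrose zeatin riboside medium. Their internal callus can also yield shoots.

Here the anthers are 9 mm long and hold mature pollen, so work from where the growth originates.

A doubled haploid must descend from a cell produced by meiosis. Those cells lie inside the anther sacs. The filament consists of the donor's somatic tissue, so callus on its cut end carries the donor's genotype and contributes nothing to the count. The sacs offer no remaining prospect either, because clearly oversized anthers give no embryos on either induction medium.

It follows that usable response = anthers with growth from microspores ÷ anthers plated = 0. That value reflects the stage collected, and gives no reason to change the medium or reject the line.

Score the batch as zero, discard it, and carry on with the usual protocol using younger buds.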